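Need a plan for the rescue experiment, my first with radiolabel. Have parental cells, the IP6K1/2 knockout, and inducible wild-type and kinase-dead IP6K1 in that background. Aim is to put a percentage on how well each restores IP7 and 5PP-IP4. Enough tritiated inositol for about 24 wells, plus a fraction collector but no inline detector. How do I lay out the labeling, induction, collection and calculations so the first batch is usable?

Run six conditions in triplicate: parental and knockout with inducer, and both rescue lines with and without it. Use two more wells for a parental and knockout pilot, leaving four spare.

- First titrate induction in unlabeled cells, matching wild-type and kinase-dead expression by western blot.
- Label in six-well plates for four to five days at about 10 to 20 µCi/mL in inositol-free medium with dialyzed serum. Induce for the last 24 hours with label present.
- Extract in ice-cold 1 M perchloric acid and neutralize promptly with potassium carbonate and EDTA.
- Collect the whole pilot gradient, locating peaks with standards, including 5PP-IP4 and the earlier-eluting Ins(2,3,4,5,6)P5. Take 0.25 to 0.5 minute fractions from before IP5 through IP6, and one-minute fractions elsewhere. Integrate those two peaks separately, since the earlier one can rise in the knockout as 5PP-IP4 falls, masking both loss and rescue.
- Count in phosphate-tolerant scintillant, aiming for 1,000 net counts accumulated per small peak. If the pilot is weak, count longer or pool wells.

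Subtract background, sum each peak and divide by IP6, checking that IP6 is stable against total counts. Percent rescue is 100 × (rescue minus knockout)/(parental minus knockout), calculated separately for each product. The knockout's 5PP-IP4 peak may fall strongly yet leave an unidentified co-eluting remnant, which this formula cancels if it is constant. The fall may vary by cell line, so check in the pilot that it is large enough to measure rescue.

Wild-type may exceed 100% through overexpression, while kinase-dead should sit near zero and uninduced wells reveal leakiness. Treat this batch as one experiment, and repeat independently before publishing percentages.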